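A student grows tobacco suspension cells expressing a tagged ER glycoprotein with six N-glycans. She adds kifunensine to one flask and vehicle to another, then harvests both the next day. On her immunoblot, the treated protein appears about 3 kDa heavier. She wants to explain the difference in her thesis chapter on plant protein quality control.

**Does the size of the shift identify its cause?**

No. Six glycans each keeping three mannoses would add 6 × 3 × 162 Da, or about 2.9 kDa. However, an uncut signal sequence of 20–40 residues would add around 2–4 kDa. Both explanations fit.

**Which experiment should she do first?**

She should run denatured extracts from both flasks, with and without PNGase F, on one gel, placing the digests in neighboring lanes. She must verify complete deglycosylation, especially since plant glycans carrying core α1,3-fucose resist this enzyme. The original gap minus the remaining gap approximates the glycan contribution.

**What may she conclude if a gap remains?**

She may conclude that retained mannose is insufficient, although it could still contribute. Overexpressed EDEM1, which loses its signal sequence slowly, can behave this way after prolonged kifunensine exposure. Delayed cleavage is a plausible but unproven reason, and it may not apply to her protein. She would need direct evidence, such as N-terminal mass spectrometry, before claiming signal retention.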